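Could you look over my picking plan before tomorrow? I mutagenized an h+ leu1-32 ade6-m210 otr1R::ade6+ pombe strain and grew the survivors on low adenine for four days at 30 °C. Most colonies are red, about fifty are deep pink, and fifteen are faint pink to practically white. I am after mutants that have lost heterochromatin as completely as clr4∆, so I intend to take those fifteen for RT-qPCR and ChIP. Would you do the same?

Yes, take the fifteen palest colonies. Choosing by whiteness misleads in ade6-DN/N strains, where clr4∆ is plainly pink and whiter colonies can reflect chaperone, transcription or pigment defects. Your strain carries ade6-m210, in which clr4∆ itself is faint pink to nearly white, so you are already aiming at the right shade. Experience with these colors differs between labs, so confirm the match when you restreak next to the parent and an ade6-m210 clr4∆ control. Then run your RT-qPCR and ChIP as planned to establish which candidates are real.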